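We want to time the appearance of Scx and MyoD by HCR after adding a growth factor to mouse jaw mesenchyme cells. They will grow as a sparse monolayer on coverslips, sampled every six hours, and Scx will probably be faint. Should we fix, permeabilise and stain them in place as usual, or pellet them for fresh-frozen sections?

**Best answer.** Dating a faint signal in uncut material does raise the question of access, since sheltered targets escape reagents. Bacterial DNA survives the cleanup of sputum RNA, for instance, probably because the bacteria stay unbroken.

In intact embryonic jaws, whole mounts can miss early Scx and suggest a false order, perhaps because dense tissue impedes probes. Onset there needs fresh-frozen sections, whatever the probe dose or limb signal.

Your sparse monolayer has no overlying tissue, so sectioning has nothing to remove. Stain on the coverslips with your normal fixation and permeabilisation. Apply both probe sets together, keep the imaging settings constant, and report the first time at which each exceeds the no-probe control.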